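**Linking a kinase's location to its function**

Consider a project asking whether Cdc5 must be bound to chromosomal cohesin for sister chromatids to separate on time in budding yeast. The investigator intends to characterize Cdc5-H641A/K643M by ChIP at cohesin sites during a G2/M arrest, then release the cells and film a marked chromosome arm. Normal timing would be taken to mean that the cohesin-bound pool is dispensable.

That inference requires removing the pool. H641A/K643M, which alters the phosphate-binding pincer, leaves about 50–70% of the ChIP signal, probably through contacts elsewhere in the polo-box cleft. Recruitment nevertheless depends almost wholly on docking to Scc1. W517F/V518A/L530A removes nearly all of it, but cannot sustain growth and needs a conditional wild-type copy. Scc1-S183A/S194A/S195A/S219A/S220A displaces Cdc5 while leaving the kinase intact for its other tasks. Establish displacement with both of these mutants, verify that the altered Scc1 still binds chromosomes, and film the Scc1 strain.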